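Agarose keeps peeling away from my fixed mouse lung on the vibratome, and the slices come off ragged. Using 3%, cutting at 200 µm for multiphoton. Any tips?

My best bet is that the lung is too soft inside its block. Agarose barely sticks to the smooth pleura, so uninflated tissue squashes ahead of the blade and pulls free. The fix is to fill the airways too. For the next mouse, instil about 1 ml of 2% low melting point agarose at 37 to 40 °C through the trachea, tie it off, chill until set, then fix overnight in 4% PFA at 4 °C. For lungs already fixed, try gently injecting warm agarose through the main bronchus, though filling will be patchier.

The other likely cause is a wet or cold surface at embedding. Rinse out the fixative, blot the lobe well, warm it, and swirl it in molten agarose at about 40 °C for a few minutes before embedding in a fresh lot. Your 3% is reasonable, though 4% may grip better. Cutting the lobe into pieces about 5 mm across also helps, because agarose keys into the cut faces. Chill the block for 30 minutes, leave 2 to 3 mm of agarose around the tissue, and keep it short and firmly glued.

Then check the cutting. Use a new blade, ice-cold PBS, a slow advance of about 0.1 to 0.2 mm/s and an amplitude of 1 to 1.5 mm. Going to 300 µm often rescues fragile slices and is fine for multiphoton.

Watch one cut closely to tell these apart. Tissue that bulges or drags needs internal support, firm tissue that pops out cleanly needs re-embedding, and ragged agarose points to the blade or a wobbling block. If the rim only falls off an intact slice afterwards, you can simply use the slice.

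If your existing lungs still won't cut, infiltrate them with 10 to 15% gelatin at 37 °C for a few hours, chill, and postfix the block overnight. That crosslinks the support to the tissue, at the cost of some extra autofluorescence.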